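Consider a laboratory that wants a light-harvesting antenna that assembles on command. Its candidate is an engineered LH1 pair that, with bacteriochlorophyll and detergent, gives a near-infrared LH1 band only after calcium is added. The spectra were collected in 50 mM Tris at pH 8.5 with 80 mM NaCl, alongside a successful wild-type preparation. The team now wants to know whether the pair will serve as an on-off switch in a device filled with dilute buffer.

Retest the off state at an ionic strength near 0.02 M, with no added salt. Marginally stable polypeptides can lose all visible calcium-free assembly at only about 0.06 M, so an apparently perfect switch may turn partly on by itself in dilute buffer. Wild type is too tolerant of salt to reveal this. Classic phosphate buffer is no remedy, since it reaches about 0.12 M and precipitates calcium.

Begin by calculating I = ½Σcz² for both assay and device, where c is each ion's molar concentration and z its charge. Include any chelator. The original buffer comes to about 0.095 M. Replace it with 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, which gives about 0.015 M provided it is not back-titrated.

Mix pigment with the matched engineered partners, because a wild-type β may fail with an engineered α. Bring octyl glucoside from 0.9% through 0.75% to roughly 0.64%, taking spectra to locate the strongest B820 subunit signal. Split the preparation and supply one part with 5 mM CaCl₂. As this adds 0.015 M, keep both an untreated part and one containing 15 mM NaCl. Hold them at 4 °C to form LH1.

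Quantify B820 and LH1 against free pigment. Judge peak wavelength separately, since yield can rise without a shift. Then repeat at increasing salt, covering the device's working range. This matters because the salt effect has little evidence behind it and no known mechanism. If the device will contain a carotenoid, test that too, as the choice can affect yield.

Assembly without calcium at low salt means that any benefit from calcium is an enhancement. State the fold change and ionic strength, and decide whether the device can accept that background. If no such assembly is detected, the pair remains a candidate switch, but only for the conditions examined.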